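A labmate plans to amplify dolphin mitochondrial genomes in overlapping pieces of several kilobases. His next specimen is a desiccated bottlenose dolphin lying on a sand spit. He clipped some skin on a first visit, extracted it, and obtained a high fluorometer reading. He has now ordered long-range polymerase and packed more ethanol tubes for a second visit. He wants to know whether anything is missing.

Choosing the richest skin extract is customary, but a fluorometer counts short fragments along with long ones. Long-range PCR needs unbroken templates spanning both primers, and weathered skin may contain very few. In a mummified animal, muscle can hold less fragmented DNA, probably because it is shaded and drying slows decay.

His kit is therefore missing a long knife, bags, and a cooler. He should take deep back muscle from below and behind the dorsal fin and store it at −20 °C with no ethanol, reserving the tubes for skin. He should bring back several extractions' worth, since some pieces yield almost nothing.

Before amplifying, he should run both tissues beside a ladder on agarose and favor the extract with more DNA above his amplicon length, even if it is more dilute. That check matters because support for muscle is thin, varies between labs, and does not guarantee amplification. Long DNA may also be microbial, so he should confirm its origin by shallow sequencing. If both extracts are short, he needs shorter amplicons.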